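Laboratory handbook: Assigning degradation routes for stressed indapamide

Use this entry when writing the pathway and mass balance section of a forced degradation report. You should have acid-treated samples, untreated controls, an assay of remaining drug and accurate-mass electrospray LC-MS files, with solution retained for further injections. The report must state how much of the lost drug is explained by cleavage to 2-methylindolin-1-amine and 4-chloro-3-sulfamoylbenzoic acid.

1. Look for the amine first at m/z 147.0917, with 149.1073 as supporting evidence. It oxidises easily and can appear predominantly as [M+H−2H]⁺, 2.01565 below [M+H]⁺. Relying on the protonated molecule can hide the amine and lead you to dismiss a real cleavage route.

2. Draw a separate chromatogram for each ion. Begin at ±0.003 Da and adjust to the measured mass accuracy. Keeping the traces apart lets you compare their shapes.

3. Inject freshly prepared standard in full scan at low collision energy, then spike it into the sample matrix. Quantify on the ion with the best reproducible signal-to-noise ratio, even if this overrides step 1. The default has a narrow evidence base, and its sensitivity advantage is unknown. Do not demand the weaker ion near the detection limit, where it disappears first.

4. Assign peaks by retention time, running 2-methylindol-1-amine as well if available. This oxidation product protonates to the same formula as the 147.0917 ion, so extra resolving power cannot help. Matching, coeluting traces point to oxidation after the column. A peak elsewhere points to a different compound, which needs its own entry in the balance.

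5. Compare response and ion ratio across concentrations, matrices and early and late injections. The extent of oxidation can vary and bias the calculated yield.

6. If the amine is absent, extract [M+H−4H]⁺ at 145.0760, because oxidation may have gone further. One candidate is 3-methylcinnoline, although its formation by ring expansion in air is tentative.

7. Measure the partner acid in negative mode at 233.9633. It can reveal cleavage even when no amine survives.

8. Convert each product to moles using its own calibration, and compare with the moles of indapamide lost. Tally the acid and amine halves separately to avoid double counting. Report any shortfall as unexplained, and never exclude hydrolysis merely because the amine is missing.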